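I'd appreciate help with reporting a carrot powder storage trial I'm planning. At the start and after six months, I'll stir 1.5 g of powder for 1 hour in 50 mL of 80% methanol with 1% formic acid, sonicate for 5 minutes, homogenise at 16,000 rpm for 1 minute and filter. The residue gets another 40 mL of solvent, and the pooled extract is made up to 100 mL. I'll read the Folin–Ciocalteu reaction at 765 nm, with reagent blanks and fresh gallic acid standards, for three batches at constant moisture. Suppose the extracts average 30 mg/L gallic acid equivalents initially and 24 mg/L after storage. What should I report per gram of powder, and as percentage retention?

The Folin–Ciocalteu assay measures how strongly an extract reduces the reagent, expressed as the concentration of gallic acid that gives the same colour. To convert that to a content in the powder, multiply by the final extract volume and divide by the mass extracted. Both solvent portions end up in the same 100 mL, so the volume to use is 0.100 L.

The result also depends on how well the phenolics are extracted, and you might wonder whether one hour is enough compared with an overnight soak. A powder has short diffusion distances, and you follow the stirring with sonication, homogenisation and a second extraction, using 60 mL of solvent per gram overall. That should recover most of the soluble phenolics. You also use the same procedure at both time points, so any modest proportional shortfall cancels in the retention figure. There is no reason to lengthen the extraction.

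Taking your concentrations as those of the 100 mL extracts, the initial content is 30 mg/L × 0.100 L ÷ 1.5 g, which is 2.0 mg gallic acid equivalents (GAE) per gram. After storage it is 24 mg/L × 0.100 L ÷ 1.5 g, or 1.6 mg GAE per gram. Retention is 1.6 ÷ 2.0 × 100, which is 80%, corresponding to a loss of 0.4 mg GAE per gram, or 20%. Because moisture is constant, retention is the same on an as-weighed or dry basis.

Calculate the contents and retention separately for each batch, then give the mean and standard deviation of the three. Your report could read: "Total extractable phenolic content, measured by the Folin–Ciocalteu assay, fell from 2.0 to 1.6 mg GAE/g powder over six months, corresponding to 80% retention."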